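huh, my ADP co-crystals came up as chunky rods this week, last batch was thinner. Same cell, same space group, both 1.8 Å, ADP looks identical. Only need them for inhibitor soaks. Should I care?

No, go ahead and use them. Crystal habit often shifts with small differences in nucleation and growth, and the matching cell, space group, resolution and ADP say you have the same form.

Thicker rods can take longer to soak, since diffusion time scales roughly with thickness squared. If an inhibitor comes up weak, soak longer or pick a smaller rod before calling it a nonbinder. If it has to displace ADP, leave ADP out of the soak.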